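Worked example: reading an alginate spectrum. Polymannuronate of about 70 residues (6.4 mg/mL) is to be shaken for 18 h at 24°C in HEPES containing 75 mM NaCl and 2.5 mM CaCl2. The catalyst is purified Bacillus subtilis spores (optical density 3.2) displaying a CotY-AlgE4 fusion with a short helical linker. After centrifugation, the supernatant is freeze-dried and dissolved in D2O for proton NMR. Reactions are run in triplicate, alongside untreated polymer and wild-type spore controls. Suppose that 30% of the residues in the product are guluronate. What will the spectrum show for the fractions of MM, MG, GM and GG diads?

AlgE4 normally slides along mannuronan and epimerises every second residue, so it produces alternating MG stretches with almost no adjacent guluronates. Your enzyme differs from the free one in being fixed to a spore, which could hinder that sliding. However, a soluble 70-residue chain can move through a stationary enzyme, and alternation arises from how the active site binds the sugars. Earlier release would give shorter, more scattered MG stretches, but these have the same diad fractions at a given G content. To change your answer, tethering would have to make the enzyme convert residues directly beside an existing G, which is unlikely.

The supernatant might also differ from the whole product if calcium pulled G-rich chains into the pellet, a loss that your unconverted controls would not reveal. But these short chains lack G-blocks, and you have only 2.5 mM calcium against roughly 32 mM uronate, so selective loss should be small.

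You should therefore see GG near zero, MG and GM at about 0.30 each, and MM at about 0.40, since G = GG + GM and M = MM + MG. Chain ends shift these values by only about 0.01. Expect clear G-1 and GM-5 signals, with essentially no GG-5 signal.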